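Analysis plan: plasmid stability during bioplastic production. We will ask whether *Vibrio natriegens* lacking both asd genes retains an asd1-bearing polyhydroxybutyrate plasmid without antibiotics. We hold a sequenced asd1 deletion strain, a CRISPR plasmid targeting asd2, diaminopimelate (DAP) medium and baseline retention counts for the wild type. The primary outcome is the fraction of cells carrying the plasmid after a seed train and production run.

**Construction.** The production plasmid will enter the strain before asd2 is deleted. We will not rely on a DAP-fed double mutant, because external DAP seems not to rescue this species, possibly for lack of uptake. The plasmid will express asd1 constitutively, lack the guide target and homology arms, and have a compatible origin and marker. Editing will use ordinary salt-supplemented medium with selection for both plasmids.

**Control.** Because the evidence for failed rescue is limited, we will also edit an empty-vector strain on DAP. Deletions only with complementation will suggest failed rescue. Failure in both strains will prompt checks of editing and asd1 expression. Verified deletions in the control will prompt a direct test of DAP dependence.

**Inclusion.** Clones qualify when PCR from outside the arms and sequencing show no chromosomal asd. Growth without DAP is expected and will not exclude them.

**Outcome.** After curing the editing plasmid, we will passage without antibiotics for the process's full number of generations. Retention equals plasmid-positive colonies divided by all colonies tested from antibiotic-free plates.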